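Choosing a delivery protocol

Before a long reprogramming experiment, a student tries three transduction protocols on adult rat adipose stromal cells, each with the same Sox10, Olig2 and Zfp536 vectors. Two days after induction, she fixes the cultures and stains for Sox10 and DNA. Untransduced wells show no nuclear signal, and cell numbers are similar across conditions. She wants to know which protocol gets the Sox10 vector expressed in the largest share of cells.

Select the protocol with the highest value of 100 × Sox10-positive nuclei / intact nuclei, averaged over replicate wells with untransduced cells defining background. Early staining misleads when cocktails are ranked for conversion, since Sox10 can trigger O4 and proliferation without changing identity fully. That judgment requires myelin-associated glycoprotein, branched morphology and a wait of three to four weeks or more. The student, however, is measuring delivery, which nuclear Sox10 reports directly. Her early time point suits this purpose, as it leaves little opportunity for selective growth.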